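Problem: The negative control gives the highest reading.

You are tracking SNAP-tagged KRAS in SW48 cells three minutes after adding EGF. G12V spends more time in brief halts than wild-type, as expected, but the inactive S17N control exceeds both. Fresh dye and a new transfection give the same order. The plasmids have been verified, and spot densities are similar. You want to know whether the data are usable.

Likely cause: The order may be real. Halts reflect binding to any slow partner, including activators. S17N binds effectors poorly but grips its exchange factor about five times more tightly than wild-type does. After EGF, SOS1 can spend about twice as much time trapped as BRAF, so KRAS stuck upstream can outscore KRAS that is signaling.

Remedy: Keep the data, but replace the control with serum-starved or EGFR-inhibited wild-type. Track SOS1 and BRAF three minutes after EGF. For each variant, multiply the estimated share of time spent free, SOS1-bound and effector-bound by that state's trapped fraction, then add the products for a rough prediction.

Confirmation: Labs disagree on this effect, and it may vanish where SOS1 recruitment is weak, so test your own cells. Look for low GTP loading by pull-down, together with two-color SOS1 colocalization above that of an inert membrane protein. Compare distributions of trapping zone size, expecting S17N and SOS1 to run slightly larger than BRAF. Halt durations are too similar to help. Deplete SOS1 before naming it as the cause.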